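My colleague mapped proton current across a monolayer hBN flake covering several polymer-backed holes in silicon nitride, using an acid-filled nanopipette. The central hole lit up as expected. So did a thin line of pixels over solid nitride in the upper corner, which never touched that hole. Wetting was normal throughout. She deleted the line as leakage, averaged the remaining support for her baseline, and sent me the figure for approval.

Restore the line until you know where it leads. It may be a wrinkle connected to a neighbouring hole beyond the frame. Protons could then cross intact hBN and reach the polymer along the cavity, probably through water, although evidence for this is still slim. Take AFM height and adhesion maps of the coated sample, including adjacent holes, and overlay the current. If the line follows a ridge to a hole, report it as likely transport. Otherwise, investigate leakage or damage. Use only flat support, clear of wrinkles and rims, for the baseline.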